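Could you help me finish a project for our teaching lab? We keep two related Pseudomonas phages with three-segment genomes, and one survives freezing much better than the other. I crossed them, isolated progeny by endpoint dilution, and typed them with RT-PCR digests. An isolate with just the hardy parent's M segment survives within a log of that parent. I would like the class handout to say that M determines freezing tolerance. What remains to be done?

First establish what is in that tube. Endpoint dilution can admit several founders, and digests can miss a substantial second population. If a fifth of your phage were a different, hardy genotype and the rest died, survival would sit only about 0.7 log10 below the hardy parent. That fits your description too.

Give priority to two jobs. Sequence L, M and S from the lot you froze, alongside both parents, looking for overlapping parental peaks and new substitutions. Meanwhile, plaque-purify that lot and repeat the typing and freezing on several descendants.

Next, digest known blends of the parents to learn the smallest share you can detect for each segment. Compare it with f = (isolate survival − fragile parent survival)/(hardy parent survival − fragile parent survival), using unlogged fractions and the isolate's lower confidence bound. Mixture remains plausible unless f is clearly larger.

Finally, test an independent isolate and the reciprocal combination, because descendants inherit their founder's mutations. If tolerance consistently accompanies M, print your sentence. Until then, call M a candidate.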